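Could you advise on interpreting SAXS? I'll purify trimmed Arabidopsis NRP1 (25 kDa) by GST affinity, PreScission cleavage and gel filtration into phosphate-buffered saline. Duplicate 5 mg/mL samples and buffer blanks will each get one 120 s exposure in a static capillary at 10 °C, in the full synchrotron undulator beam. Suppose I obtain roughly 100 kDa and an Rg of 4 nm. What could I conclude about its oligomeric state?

Let's start with what the detector sees. Forward scattering reports a weight-average mass for everything in the beam over the whole exposure, and Rg is weighted even more towards large particles. Dividing 100 by 25 suggests a tetramer, but smaller species mixed with some aggregate could give the same numbers. NRP1 belongs to the NAP1 family, whose members form elongated dimers, so our natural alternative is a 50 kDa dimer that already has a fairly large Rg.

Could the protein associate or aggregate at 5 mg/mL? As a rough illustration, dimers with just 5% of the protein in 1 MDa clumps would average about 100 kDa. Fresh gel filtration makes pre-existing clumps less likely, and this concentration is ordinary for SAXS, although reversible association remains possible.

The larger risk arises after purification. We are holding the same volume in a full undulator beam for 120 seconds, when such beams can damage proteins within seconds or less. Radicals from water drive cross-linking and aggregation, PBS offers little scavenging, and nothing flows in to replace damaged protein. Cooling to 10 °C will not prevent this, so substantial damage is likely.

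If there were no tetramers at all, we could therefore still see this inflated mass and Rg. Both duplicates would suffer alike, the blanks contain no protein to aggregate, and a single frame hides the rise over time. A Guinier upturn might warn us, but its absence would not clear the sample.

We could not assign an oligomeric state from this result, and the likeliest explanation is dimers plus beam-induced aggregates. We should use flow or attenuation, collect subsecond frames, keep only those that agree with the earliest, and add a few percent glycerol to sample and matched buffer. A concentration series collected that way, supported by SEC-MALS or SEC-SAXS, would show whether a real tetramer exists.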